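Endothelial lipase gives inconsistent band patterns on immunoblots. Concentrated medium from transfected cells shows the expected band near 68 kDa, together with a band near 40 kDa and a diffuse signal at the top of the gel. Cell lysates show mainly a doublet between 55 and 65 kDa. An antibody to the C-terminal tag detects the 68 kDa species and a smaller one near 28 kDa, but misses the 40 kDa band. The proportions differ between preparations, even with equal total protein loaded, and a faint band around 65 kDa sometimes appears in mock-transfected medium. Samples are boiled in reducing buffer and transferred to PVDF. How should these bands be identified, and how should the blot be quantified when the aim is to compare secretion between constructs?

The pattern mostly reflects normal cleavage by furin-like proprotein convertases, which varies with cell density and collection time.

- The 68 kDa band is mature, full-length enzyme.
- The 40 and 28 kDa bands are the N-terminal and tagged C-terminal fragments, respectively. Both should diminish when cells are cultured with a convertase inhibitor.
- The lysate doublet probably represents immature glycoforms, which PNGase F should collapse to about 55 kDa.
- The top smear is probably aggregate. Concentrate less and heat at 70°C for ten minutes with fresh reductant.
- The mock band is probably residual serum albumin. Wash cells well, collect without serum, and check a lane of unconditioned serum-containing medium.

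To compare secretion, collect for a fixed time with 10 U/ml heparin to release surface-bound enzyme. Load equal fractions of each culture, since total medium protein largely reflects serum carryover.

Using the tag antibody within its linear range, sum the 68 and 28 kDa signals. Adding the 40 kDa band would count cleaved molecules twice. Divide by the total in medium plus lysate, correcting for the fractions loaded, across at least three transfections. Report the cleaved fraction separately, and use 0.2 µm PVDF to help retain the small fragment.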